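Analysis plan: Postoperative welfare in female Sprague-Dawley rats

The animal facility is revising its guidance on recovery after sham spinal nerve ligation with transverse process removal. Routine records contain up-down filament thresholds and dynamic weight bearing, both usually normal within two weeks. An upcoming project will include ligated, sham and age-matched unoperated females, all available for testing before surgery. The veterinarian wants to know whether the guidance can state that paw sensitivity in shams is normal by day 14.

The natural first choice is to compare thresholds and weight bearing between groups. We will report both separately, but they can be normal while the operated-side paw still responds excessively to painful forces. Support for this concern is thin, comes from young male Wistar rats, and is mixed across laboratories. We will therefore check it in our females.

Testing. Both hind paws of every rat will be tested preoperatively and on day 14, with naive rats on the same schedule. Plantar filaments will ascend from about 0.008 to 100 g, continuing past withdrawal. Each will be applied five times, at least five seconds apart, and passive lifting will be noted.

Scoring. We will assign 0 to no reaction, 1 to slight contraction without movement, 2 to withdrawal, 3 to moving the body away, and 4 to licking or biting. Threshold will be the linearly interpolated force at which the filament mean reaches 1.2.

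Outcome. For each paw and session, we will integrate max(mean score − 1.2, 0) over force, from the preoperative threshold to the strongest filament, using identical limits and scale. Hyperalgesia will equal day-14 area minus preoperative area, floored at zero. Because flooring raises even naive averages, signed changes will also be examined.

Comparison. Kruskal-Wallis and Dunn's tests will compare the three groups, with operated-side sham versus naive as the main contrast. Ligated rats should score high, and contralateral paws should show no excess.

Decision. The guidance will state recovery only if the sham-naive confidence interval excludes a meaningful excess, based on naive test-retest variability. A nonsignificant result in a small cohort will not suffice. Otherwise, shams will remain classed as surgical controls, and we will consider reassessment at four weeks. Naive tissue will be banked either way.

Limits. Scars prevent full blinding, and spontaneous and wound-site pain require separate assessment.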